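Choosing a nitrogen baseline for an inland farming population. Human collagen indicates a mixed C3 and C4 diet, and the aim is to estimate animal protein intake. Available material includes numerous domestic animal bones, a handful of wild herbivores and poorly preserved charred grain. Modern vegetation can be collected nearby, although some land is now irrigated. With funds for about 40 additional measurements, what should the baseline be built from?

Build it mainly from the domestic animals, using bones from the same phases as the humans. They represent the meat and milk people actually consumed. I would divide the measurements roughly as follows:

1. Use 26 on the two or three main food species, with at least eight individuals each. Choose weaned animals, since suckling raises δ15N, and sample the same element and side to avoid duplicates. Keep pigs separate, as they may have eaten household waste.
2. Use five on wild herbivores, to indicate unmanured vegetation.
3. Use nine on the best grain, covering C3 and C4 crops if possible. Pool about ten grains per sample (more for millet), check for contamination, and subtract about 0.3‰ for charring.

Skip modern vegetation, because irrigation and fertiliser can shift δ15N by several per mil.

The crops are your main uncertainty, since manured cereals can mimic meat consumption. If the grain is too distorted or contaminated, put those measurements into animals and estimate forage by subtracting about 4‰ from herbivore collagen. Then model crops at that value and at 3 and 6‰ higher. In dry grassland, wild C4 herbs can be higher in δ15N than C3 herbs, though not everywhere, so check whether herbivore δ15N rises with δ13C before using one forage value for both.

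Use both isotopes in a concentration-dependent model such as FRUITS, allow 4–6‰ between diet and human collagen, and report a range. Get δ13C from the same runs, as it will show whether the C4 signal could have come through livestock.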